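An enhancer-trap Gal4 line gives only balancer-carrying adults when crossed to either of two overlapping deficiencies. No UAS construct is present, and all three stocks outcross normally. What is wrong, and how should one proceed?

Most likely the insertion disrupts an essential gene in the region both deficiencies remove. Alternatively, the Gal4 chromosome carries a separate recessive lethal there.

1. Map the insertion by inverse or splinkerette PCR. A site well outside the overlap points to a separate lethal.
2. Cross to smaller deficiencies and lethal alleles within the overlap to identify the gene, scoring at least 100 offspring each.
3. Excise the element with the appropriate transposase. If precise excisions survive over the deficiencies, the insertion is responsible. Otherwise, recombine the lethal away through several generations of outcrossing unbalanced females, then recheck expression.

If you only need a driver, keep it balanced and use it heterozygously with a driver-only control. If the disrupted gene affects the process you study, choose another line.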